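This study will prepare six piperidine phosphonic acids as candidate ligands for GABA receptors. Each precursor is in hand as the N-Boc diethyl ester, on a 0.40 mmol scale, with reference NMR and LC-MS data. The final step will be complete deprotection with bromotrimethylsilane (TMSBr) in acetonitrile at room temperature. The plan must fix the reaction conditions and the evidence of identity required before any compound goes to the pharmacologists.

Every mole of diester yields two moles of ethyl bromide, which shares the flask with the unmasked amine. Because the anhydrous mixture may contain too little acid to keep nitrogen protonated, irreversible N-ethylation is possible without heat or base.

We will therefore combine each precursor with dry 3-mercaptopropyl silica (four equivalents of thiol) and triethylamine (four equivalents) to trap ethyl bromide as it forms. Triethylamine will never be used alone, since it could promote alkylation. Eight equivalents of TMSBr will be added at 0 °C under nitrogen, followed by stirring at room temperature until LC-MS shows full deprotection. After filtration and evaporation, the residue will be hydrolyzed in aqueous methanol, pooled with aqueous methanol washes of the silica, and desalted.

Any species 28 mass units above target will be assigned by its methylene protons, near 3.2 ppm for N-ethyl or 3.9 ppm for monoester. Spectra will follow desalting because triethylammonium mimics N-ethyl signals.

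Evidence for these conditions is limited, so small portions will be run first. Persistent alkylation will prompt more thiol and a shorter reaction.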